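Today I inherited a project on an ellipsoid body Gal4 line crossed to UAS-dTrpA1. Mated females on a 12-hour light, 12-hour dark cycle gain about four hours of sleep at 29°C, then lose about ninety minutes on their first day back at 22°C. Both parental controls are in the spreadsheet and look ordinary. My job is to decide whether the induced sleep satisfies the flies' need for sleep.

The usual first move is to compare recovery with the parents and declare a negative rebound. But this driver might also label nerve cord neurons that cause the drop independently of brain-induced sleep.

I will rerun all genotypes under the same conditions, with and without tsh-Gal80, confirming by GFP that cord expression disappears and my target remains. For each phase, I will subtract the control change from the experimental change from baseline, then test whether Gal80 alters it. If induction stays comparable and the drop vanishes, I cannot claim rebound. If both survive, homeostasis remains possible.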